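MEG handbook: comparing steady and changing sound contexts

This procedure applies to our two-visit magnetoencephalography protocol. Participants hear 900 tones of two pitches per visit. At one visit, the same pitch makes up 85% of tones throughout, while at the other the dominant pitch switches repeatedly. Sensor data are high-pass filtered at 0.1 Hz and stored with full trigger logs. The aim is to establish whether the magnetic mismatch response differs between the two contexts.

1. Define deviants as pitch changes following at least two identical tones, and standards as third tones in runs. The customary five predecessors leave at most about 60 deviants per visit, which can reveal mismatch yet miss its smaller modulation.
2. Tally all four cells. Interaction error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄) for single-trial noise σ, so doubling counts removes about 30%.
3. Recheck with run lengths matched between visits, since repetition can mimic context.
4. Compare effect sizes and intervals with a secondary five-tone analysis, because this guidance derives from a single EEG paradigm.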